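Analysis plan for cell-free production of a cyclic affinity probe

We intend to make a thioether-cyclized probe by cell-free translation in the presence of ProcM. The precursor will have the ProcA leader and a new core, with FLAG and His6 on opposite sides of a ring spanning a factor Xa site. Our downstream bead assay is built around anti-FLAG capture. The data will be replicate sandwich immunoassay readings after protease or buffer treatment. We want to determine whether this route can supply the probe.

The primary comparison will be between the FLAG precursor and an otherwise identical HA precursor. In E. coli, a FLAG/His6 reporter that cyclizes with NisBC gives no resistant product with ProcM despite carrying the ProcA leader, and exchanging FLAG for HA restores detectable resistance. Whether this extends to our core in a cell-free reaction is not established. Because our bead assay depends on FLAG, we will test both. A negative result from FLAG alone could make us reject the production route when only the tag needed changing.

1. We will run four conditions together, consisting of each precursor with and without ProcM. Both precursors will retain His6. A variant with alanine at one ring-forming position will provide an additional negative control.
2. Each reaction will be divided into factor Xa and mock digests. We will capture through His6 and detect FLAG or HA, so that signal after cleavage requires a bridge holding the tags together.
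3. Both precursors must give a good mock-digested signal before analysis proceeds. A weak signal will be treated as an expression or detection problem.
4. For each reaction, percent resistance will be 100 times the digested signal divided by the mock-digested signal. We will compare these ratios, since the two antibodies may give different raw intensities.
5. Resistance will count as enzyme-dependent when it clearly exceeds the matching reaction without ProcM. Complete protection will not be required.

If FLAG shows enzyme-dependent resistance comparable to HA, we will retain FLAG and the existing bead assay. If only HA works, we will produce the HA probe and either change the capture antibody or attach FLAG after cyclization, when ProcM cannot encounter it. If neither works, we will assay ProcM on a natural substrate and examine both peptides for the loss of 18 Da per dehydrated site before redesigning the core.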